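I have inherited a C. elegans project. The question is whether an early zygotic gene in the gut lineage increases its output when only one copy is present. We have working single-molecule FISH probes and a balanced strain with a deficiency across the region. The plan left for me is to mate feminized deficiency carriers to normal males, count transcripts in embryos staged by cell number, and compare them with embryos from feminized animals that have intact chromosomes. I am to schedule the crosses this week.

As planned, copy number and the mother's genotype change together. A worm heterozygous for a multigene deficiency may stock her oocytes differently, and a zygotic gene can respond to that. If expression rises, I could mistake partial compensation for full compensation, however many embryos I count. The evidence I know of concerns a single fly gene, so I have to measure the effect here. It could go either way or be absent.

First, I will list the genes inside the deficiency and flag those with germline or maternal functions.

Second, and most important, I will mate deficiency males to the same feminized strain that produces my controls. The one-copy embryos from this cross will give my main estimate, because their mothers match.

Third, I will run the inherited cross in parallel, with identical staging and staining, to see how much the carrier parent matters. Any key mutant we add later gets both directions too. Sticking to one direction would help comparisons between strains but could leave every absolute ratio biased.

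Fourth, I will calculate R for each direction as the mean count in one-copy embryos divided by the mean in two-copy controls. The recovered fraction is 2R − 1, so a ratio of 0.5 means none and a ratio of 1 means all. I will resample embryos within each group to get intervals for each R and for their difference.

Fifth, if the ratios agree closely enough to be useful, I will say that direction matters little. If not, I will present both and trust the maternally matched one, without blaming a particular deleted gene, since the balancer could also be involved.

An allele that makes mRNA but no working protein would check the assay, giving about 0.5 if compensation needs feedback. Passing would not exclude a maternal effect, though. Two-copy siblings would cancel that effect only if it scaled both classes equally. So my first job this week is to obtain deficiency males.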